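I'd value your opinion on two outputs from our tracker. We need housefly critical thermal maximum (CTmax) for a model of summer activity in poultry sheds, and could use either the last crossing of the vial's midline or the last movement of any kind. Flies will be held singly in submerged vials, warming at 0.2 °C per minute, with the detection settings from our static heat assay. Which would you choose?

Trackers are notorious for confusing individuals, but with one fly per vial yours can't.

The more useful distinction is how easily each endpoint can be counterfeited. A rule that accepts any signal above a cutoff misses the weakest real events, yet can be extended by one meaningless blip. If the cutoff comes from a different kind of recording, you can't assume which fault will prevail. A rule requiring travel past a landmark should be harder for noise to satisfy.

In your bath, a bubble beside a comatose fly could count as movement. Fifteen minutes' delay would add 3 °C, and your model would keep flies active in sheds hot enough to disable them.

I would lead with midline crossing, which in houseflies shows no detectable difference between automated and manual scoring on ramps. Last movement with a static threshold can overestimate CTmax, even when that pipeline calls static knockdown much too soon. False detections after coma probably outweigh the twitches it misses. Both observations come from one rig, so find the direction of any bias in your own ramp.

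Estimate noise from dead flies over the complete run, export both endpoints, and score a subset manually. If the software follows the body centre, have your observer do so too. Report the automated minus manual differences and the number of flies that never cross, and state that your CTmax marks the last crossing.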